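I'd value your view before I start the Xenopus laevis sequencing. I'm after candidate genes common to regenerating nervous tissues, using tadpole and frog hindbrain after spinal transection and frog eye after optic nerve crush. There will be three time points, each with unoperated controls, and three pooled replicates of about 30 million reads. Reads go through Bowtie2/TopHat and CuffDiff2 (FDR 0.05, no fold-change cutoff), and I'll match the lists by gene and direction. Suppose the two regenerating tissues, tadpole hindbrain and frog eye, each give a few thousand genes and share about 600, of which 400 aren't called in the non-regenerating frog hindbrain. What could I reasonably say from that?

Let's start with what could make these lists agree without regeneration. Both go through CuffDiff2, so could we be seeing its normalisation and test? With three replicates and no fold-change cutoff, another method would certainly swap some borderline genes. To invent hundreds of matching responses, though, it would need the same directional bias in separate tissues, each compared with its own controls. That is unlikely at this depth when most genes are unchanged.

Next we have the handling that unoperated animals miss. Anaesthetic also quiets neurons, and cutting also brings stress and inflammation. The drug's effects should fade long before samples taken days later, while wound responses can persist. But the frog hindbrain series has surgery too, so it helps us screen out the generic ones.

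Then we check the arithmetic. Two lists of 3,000 among roughly 15,000 to 20,000 expressed genes would share about 225 to 300 in the same direction by chance. Our 600 is roughly double that or more, although some members will be coincidental. Likewise, some of the 400 will have narrowly missed significance in frog hindbrain, so we should rank them by how much their fold changes differ there.

We can reasonably say that the two regenerating tissues share part of their injury response, and that about 400 of those genes, not detected as responding in non-regenerating hindbrain, are candidates for involvement in regeneration. That is what you set out to find, so go ahead. Showing that any is specific to regeneration, or required for it, comes later.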